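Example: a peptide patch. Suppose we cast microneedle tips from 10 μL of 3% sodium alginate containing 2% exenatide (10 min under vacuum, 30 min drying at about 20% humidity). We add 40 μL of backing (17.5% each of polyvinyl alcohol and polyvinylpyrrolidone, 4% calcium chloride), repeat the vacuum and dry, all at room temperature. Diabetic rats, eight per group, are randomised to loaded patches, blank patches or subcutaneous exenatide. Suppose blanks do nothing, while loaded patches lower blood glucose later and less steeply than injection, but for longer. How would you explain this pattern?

Your two casting solutions will react with each other. The wet backing rehydrates the tips and supplies roughly 14 μmol of calcium to about 1.5 μmol of alginate carboxyl groups. Even if only a fraction diffuses down, that is enough to crosslink them. In skin, the backing should dissolve while the calcium alginate tips swell, releasing exenatide by diffusion and as sodium gradually displaces calcium.

The patch and injection may also differ in delivered dose. Each patch nominally holds 200 μg, which is a lot for a rat, and incomplete filling and insertion mean that equal nominal doses would not give equal exposure. Because glucose lowering saturates, a larger dose could last longer without any sustained release. However, it should act at least as quickly, while a smaller dose should give a weaker, shorter response. Dose could affect the apparent duration, but it does not readily explain both the later onset and the longer action.

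Patch application also involves pressure and perhaps restraint or anaesthesia, which could raise glucose and mask an early fall. That would not cancel against a quick injection. Your blanks undergo the same handling and show no change, though, so it is unlikely to matter here. They also argue against an effect of the polymers or calcium on glucose.

The likeliest explanation is therefore slower, sustained absorption from tips that have become a calcium alginate depot. Injected exenatide is already dissolved, peaks early and is cleared quickly, whereas the patch must hydrate and then keeps supplying peptide, giving a later, flatter and longer response. Absorption through skin may contribute to the delay. To establish the gel's share, compare release with a calcium-free patch, and measure plasma exenatide and the amount left in used patches before claiming anything about relative bioavailability.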